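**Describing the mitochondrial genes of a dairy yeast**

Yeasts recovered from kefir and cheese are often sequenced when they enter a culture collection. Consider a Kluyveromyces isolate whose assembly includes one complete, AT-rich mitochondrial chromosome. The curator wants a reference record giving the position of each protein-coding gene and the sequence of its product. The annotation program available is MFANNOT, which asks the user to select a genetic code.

Define the coordinates under table 4 (`-g 4`), and translate the joined exons afterward under the organism's own code. Table 3 looks appropriate because it is named for yeast mitochondria, but it leads MFANNOT to treat AUA as an initiator. That role is undemonstrated in these genes, and the triplet is so frequent upstream that many proteins acquire spurious, in-frame N-terminal segments. Table 4 avoids this without changing the stop codons.

The translation code is a separate decision, made with Codetta or from conserved positions in protein alignments. Threonine at CUN points to table 3, whereas leucine points to table 4, in which case the program's proteins can be kept. Many yeasts reassign CUN but apparently retain isoleucine at AUA, and a custom table suits them better. Inference is weak for codons that seldom occur.

Before release, the record should state the translation code actually used. Each core gene should open with AUG, unless direct evidence supports another start, and should be compared with curated homologs for length and exon structure.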